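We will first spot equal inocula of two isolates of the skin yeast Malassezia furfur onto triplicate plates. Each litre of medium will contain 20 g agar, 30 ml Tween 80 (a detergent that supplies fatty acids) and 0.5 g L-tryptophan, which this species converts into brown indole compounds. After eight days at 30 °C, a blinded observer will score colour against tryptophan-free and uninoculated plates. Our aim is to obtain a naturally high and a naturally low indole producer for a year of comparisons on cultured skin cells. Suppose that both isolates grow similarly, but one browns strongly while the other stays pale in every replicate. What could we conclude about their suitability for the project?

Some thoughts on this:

A consistent colour difference would be hard to blame on the plates. The uninoculated controls cover spontaneous browning, the tryptophan-free controls cover unrelated pigments, and blinding limits scoring bias. With similar growth, we also cannot explain the pale isolate simply by having fewer cells.

But how few indoles does pale imply? Tryptophan is the only nitrogen source we deliberately supply, so an isolate that grows well on it is probably metabolising it, unless traces in the agar or inoculum suffice. Removing its amino group yields indolepyruvate, which can lead to coloured products or to nearly colourless ones such as indoleacetic acid and indolecarbaldehyde. The pale isolate could therefore process just as much tryptophan into a different mixture.

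Even a real reduction might not be enough. Our 0.5 g per litre is about 2.5 millimolar tryptophan, and converting just one ten-thousandth of that gives roughly a hundred nanomolar of a product built from two tryptophans. Some Malassezia indoles activate the aryl hydrocarbon receptor in skin cells at nanomolar concentrations or below. An invisible amount could thus give a strong response, and two isolates differing tenfold might both saturate it.

The ranking may also depend on the medium. Pigment formation is favoured when tryptophan is the main nitrogen source, whereas skin cell medium supplies abundant glutamine and other amino acids, much less tryptophan and usually a temperature of 37 °C. The brown isolate might make little there, and we could spend a year attributing other strain differences to indoles.

We could confidently conclude that the isolates differ in pigmentation on this agar, but their suitability as high and low producers would remain unproven. Before committing, we should measure the main indoles by liquid chromatography and mass spectrometry under the conditions planned for the skin cell work, normalised to yeast biomass. We should then compare dilutions of those same samples for receptor activation in our cells, adopting the pair only if both measurements clearly separate them.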